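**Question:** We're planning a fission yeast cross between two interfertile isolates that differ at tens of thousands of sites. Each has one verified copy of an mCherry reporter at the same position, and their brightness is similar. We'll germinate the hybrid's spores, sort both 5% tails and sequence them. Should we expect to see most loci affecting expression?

**Best answer:** Segregating reporter dosage is the obvious fear, but your matched single copies dispose of it.

Less obviously, each peak reports the sum of everything inherited nearby, and a gain plus a loss can sum to nothing. Protein chemists meet this when an antibody binds both singly and doubly phosphorylated forms. A drug turns one into the other, the band hardly changes, and the drug seems inactive.

Your band is a stretch of chromosome, and the two forms are adjacent alleles pushing expression opposite ways. I therefore suspect you'll see too few loci, and think the trait simpler than it is.

In budding yeast, unselected intercrossing can reveal additional loci besides locating them better, probably by parting such neighbours. Reports are mixed even there, so test it in your species. Keep some first-round spores, and take a large population through two further rounds of random mating and sporulation without selection. Sort both populations alike. If masking matters, the intercross should show more reproducible peaks, some adjacent and opposite in sign. Make time for this before repeat sorts, which chiefly reinforce what recombination has already revealed.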